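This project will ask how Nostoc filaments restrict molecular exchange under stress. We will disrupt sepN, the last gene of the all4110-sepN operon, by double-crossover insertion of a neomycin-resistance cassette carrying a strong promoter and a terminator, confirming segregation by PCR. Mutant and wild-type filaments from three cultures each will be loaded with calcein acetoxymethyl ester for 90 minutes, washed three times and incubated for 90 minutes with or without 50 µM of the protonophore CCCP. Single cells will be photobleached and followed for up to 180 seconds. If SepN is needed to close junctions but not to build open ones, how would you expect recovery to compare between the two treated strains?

I start from what recovery measures. Once the ester is cleaved, calcein is trapped in the cytoplasm, so a bleached cell brightens again only if dye arrives from its neighbours through open septal junctions. CCCP collapses the proton gradient, which prompts wild-type junctions to close. Because the exchange is diffusion, it should continue in de-energised cells whose junctions remain open.

I wonder whether the insertion could prevent closure for some reason other than the loss of SepN. Polarity is the usual concern, but sepN is last in its operon, so there is no downstream member to silence, and the terminator limits readthrough from the strong promoter. The insertion might alter the stability of the all4110 transcript, or the clone might carry a second mutation. To mislead me, though, either change would have to abolish gating while leaving the junctions able to conduct, which is a narrow requirement and unlikely by accident. Complementation would make the attribution firmer, but I see no reason to change the prediction.

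I also consider whether the mutant might exchange dye so slowly that open junctions look closed. Calcein recovery normally takes tens of seconds, so 180 seconds should reveal even a severalfold slower exchange, and the untreated mutant supplies the right baseline.

I therefore expect the treated strains to differ clearly. Most bleached wild-type cells should show little or no recovery after CCCP, whereas most mutant cells should still refill from their neighbours, at about the rate seen in the untreated mutant. That rate need not match the untreated wild type. The telling result is that CCCP sharply raises the fraction of non-communicating cells in the wild type and barely changes it in the mutant.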